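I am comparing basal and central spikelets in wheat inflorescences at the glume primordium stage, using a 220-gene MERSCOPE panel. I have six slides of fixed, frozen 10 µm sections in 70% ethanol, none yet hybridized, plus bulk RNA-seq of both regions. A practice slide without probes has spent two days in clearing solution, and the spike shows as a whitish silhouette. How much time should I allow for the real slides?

Most people would first add fresh proteinase K and wait for the silhouette to vanish. Wheat may never oblige, most likely because its cell walls withstand both enzyme and detergent. Visible spikes can decode well, so budget just two to five days after embedding. Spend the first in clearing buffer with proteinase K at 47 °C and the rest without enzyme at 37 °C. Do not redigest on appearance.

Start tracking autofluorescence now, since that is what obscures transcripts. Capture each slide at 10× through the DAPI filter, photobleach for 3–8 hours in its 70% ethanol, and capture it again with unchanged settings. Brighter slides get the longer treatment. Then hybridize and embed.

When your slot arrives, repeat that inspection and give any slide that still glows strongly 3 further hours of light. Stain with DAPI and PolyT and confirm both took. Run slides with diminished background and clearly contrasting nuclei.

These times are workable but have not been shown to be the best. Check your output for expected marker patterns, few blank barcodes and agreement with your regional RNA-seq.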